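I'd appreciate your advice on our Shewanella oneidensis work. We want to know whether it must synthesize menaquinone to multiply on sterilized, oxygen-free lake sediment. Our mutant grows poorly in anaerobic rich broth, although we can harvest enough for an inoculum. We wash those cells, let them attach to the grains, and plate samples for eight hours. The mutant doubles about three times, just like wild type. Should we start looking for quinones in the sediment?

What stands out is that your cells doubled only three times after leaving rich broth. Washing does not strip quinone from membranes, and each molecule is reused. Initial content Q supports about log2(Q/Qmin) doublings, where Qmin is the minimum required on sediment. An eightfold excess would cover your whole experiment. The broth defect doesn't show that the pool is empty, since sediment may demand less.

Postpone the search and work through these steps, giving the second and third the most care.

1. Test whether the mutant requires menaquinone in anaerobic defined medium. If it does, you must supply some to obtain an inoculum.
2. Run a concentration series and pick a low dose that limits yield while preserving viability.
3. Grow mutant and wild type in that medium with the low dose and with an ample dose. This distinguishes depletion from the change of medium.
4. Put all four cultures on sediment with and without added menaquinone. Titrate this addition independently, since much more may be needed.
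5. Count after attachment and calculate doublings as log2(final count/attached count). Score attachment separately, because depletion may reduce it.
6. Sample across more generations, looking for a late plateau.

If only the depleted mutant fails and menaquinone rescues it, carryover probably hid a need for synthesis. If rescue fails, consider starvation damage, poor delivery, or another function for a pathway intermediate. Comparing mutants blocked early and late in the pathway addresses the last of these. If the depleted mutant matches wild type over many generations, the deleted step is dispensable there, and you can pursue sediment quinones or menaquinone-independent growth.

This masking effect was inferred from growth in a different species, without chemical measurement, and the formula is a reasoned estimate. The comparison above will tell you whether it applies to Shewanella.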